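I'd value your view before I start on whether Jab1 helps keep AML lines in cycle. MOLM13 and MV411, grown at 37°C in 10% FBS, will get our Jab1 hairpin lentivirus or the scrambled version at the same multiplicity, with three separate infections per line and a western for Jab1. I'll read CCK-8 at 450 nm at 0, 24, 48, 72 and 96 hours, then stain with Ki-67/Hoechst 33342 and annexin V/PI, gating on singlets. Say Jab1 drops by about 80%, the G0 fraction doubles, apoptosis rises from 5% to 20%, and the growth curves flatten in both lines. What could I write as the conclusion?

Ki-67/DNA staining separates G0 from G1 most cleanly in material such as resting and stimulated lymphocytes, where a diploid cell lacking Ki-67 is intact and resting. MOLM13 and MV411 suit the method as single-cell suspensions with abundant Ki-67, but a fifth of the knockdown cells would be apoptotic, and dying cells can lose the antigen. With an illustrative baseline G0 of 10%, roughly two thirds of the extra apoptotic cells would have to enter that gate to double it. Many will instead retain Ki-67 or fall below the G1 DNA peak, so this is unlikely to explain the whole shift unless baseline G0 is only a few percent. Singlet gating does not remove sub-G1 events, but the Hoechst signal already collected can.

CCK-8 likewise assumes that reducing activity tracks viable cell number. Jab1 loss could alter metabolism per cell, but these lines multiply several times over in 96 hours, so concealing normal growth would require a large, progressive fall in activity. The two flow assays independently point to a real growth defect.

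The hairpin could also act through something other than Jab1. Scrambled virus at matched multiplicity covers infection stress and general hairpin burden, although it cannot cover sequence-specific silencing, which both lines could share. An unintended target would have to produce most of the phenotype to overturn the reading. That is the less likely explanation, because Jab1 is the catalytic subunit of the COP9 signalosome, which regulates the turnover of cell-cycle proteins, and substantial depletion should produce these effects. A second hairpin or a resistant cDNA rescue would secure the attribution.

With sub-G1 events excluded, a fair conclusion would be: "Jab1 knockdown with one shRNA reduced growth, doubled the Ki-67-negative G0 fraction and increased apoptosis from 5% to 20% in MOLM13 and MV411 cells, supporting a role for Jab1 in maintaining their cycling and survival in vitro." Whether the cell-cycle exit is reversible would remain untested.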